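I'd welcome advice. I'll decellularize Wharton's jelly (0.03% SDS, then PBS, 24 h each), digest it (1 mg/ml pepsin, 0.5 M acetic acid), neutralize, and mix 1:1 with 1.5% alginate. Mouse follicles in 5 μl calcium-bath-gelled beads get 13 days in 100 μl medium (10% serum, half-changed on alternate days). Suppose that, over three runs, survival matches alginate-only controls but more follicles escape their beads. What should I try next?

Let's follow the material into the bead. The SDS starts dilute and mostly leaves in the wash, while neutralization inactivates pepsin. Toxic leftovers should cost us survival, and they haven't, so they explain escape poorly.

The acetic acid stays as sodium acetate, roughly 0.25 M after mixing. That is briefly hypertonic and could hinder calcium crosslinking. However, much diffuses into the bath, and even complete carryover gives only about 12 mM in the medium, halving at each change. Any effect is therefore mainly during bead formation.

Mixing also leaves just 0.75% alginate. The digested matrix adds little strength and can leach out or be degraded, while medium changes steadily remove calcium. Over 13 days, growing follicles can push through that soft network.

So we most likely have weak beads. Next, let's mix the digest with 2% and 3% alginate, giving 1% and 1.5% final, each against a control at the same final concentration. If our original control was already 0.75%, the digest itself is loosening the gel, so we should also try it dialysed into saline. We'll centre the follicles, score escapes separately from deaths, and choose the softest gel that holds them, since stiffness can restrict growth.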